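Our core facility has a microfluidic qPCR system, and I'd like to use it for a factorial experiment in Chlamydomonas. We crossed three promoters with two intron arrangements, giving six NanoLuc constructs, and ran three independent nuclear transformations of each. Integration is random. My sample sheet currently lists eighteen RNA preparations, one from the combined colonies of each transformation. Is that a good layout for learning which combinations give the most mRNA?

Screen single colonies for NanoLuc before filling in that sheet, using the same number from every transformation, about 160 to start. Correct each reading by subtracting the parent's signal and dividing by chlorophyll fluorescence. You may find fewer than 5% positive or as many as about 80%, and silent majorities are common.

A chip cannot undo dilution by silent cells. With few expressers, your six constructs could give similar near-background RNA signals even though luciferase distinguishes the pools.

Unless most clones express for every construct, carry forward the five leaders from each transformation. Expand them separately, retest, and merge equal cell numbers for DNase-treated RNA. You still have eighteen samples. For each, find transgene Cq minus reference Cq, subtract the baseline construct's mean value to obtain ΔΔCq, and calculate 2^(−ΔΔCq). Present these as top-expresser ratios, with separate columns for fraction positive and unselected pool activity.

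The risk is only thinly documented, and labs have had mixed outcomes. Reserve inlets for parental and no-reverse-transcriptase controls, and check that your samples clear them and parallel luminescence.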